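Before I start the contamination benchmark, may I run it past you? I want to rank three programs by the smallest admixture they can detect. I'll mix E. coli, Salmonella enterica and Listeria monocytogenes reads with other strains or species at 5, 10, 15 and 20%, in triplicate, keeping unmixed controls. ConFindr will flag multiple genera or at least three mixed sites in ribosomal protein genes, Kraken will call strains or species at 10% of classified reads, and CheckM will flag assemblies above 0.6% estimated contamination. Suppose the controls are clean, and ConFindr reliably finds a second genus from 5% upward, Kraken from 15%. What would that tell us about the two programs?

Let's start with what makes each program say yes. ConFindr flags a second genus once it sees enough sequence evidence that one is present. Kraken labels individual reads, and we then call a contaminant only if it reaches 10% of those classified. So Kraken's answer depends on a cutoff we have placed inside our test range.

Now we walk a mixture through, imagining that Kraken labels every read perfectly. At 5%, it reports 5% and we score a miss. At 10%, we sit on the boundary, and a small loss tips us below it. Real losses are likely, since some reads shared by E. coli and Salmonella get assigned above species level. At 15%, we pass comfortably. We would therefore expect your result even if Kraken saw the contaminant just as well as ConFindr. Clean controls don't resolve this, because they only show that neither rule gives false alarms on those samples.

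We also never see ConFindr fail, so its limit could be 5% or far lower.

We could conclude that ConFindr flags smaller admixtures than Kraken with a 10% rule, but we couldn't rank their underlying sensitivity. Kraken's raw report will very likely show the second genus plainly at 5%. To rank them, we should set all three programs' cutoffs to a comparable false-positive rate using unmixed samples, check those on separate clean samples, and add mixtures at about 0.1, 0.5, 1 and 2%, scoring between-genus and within-species mixtures separately.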